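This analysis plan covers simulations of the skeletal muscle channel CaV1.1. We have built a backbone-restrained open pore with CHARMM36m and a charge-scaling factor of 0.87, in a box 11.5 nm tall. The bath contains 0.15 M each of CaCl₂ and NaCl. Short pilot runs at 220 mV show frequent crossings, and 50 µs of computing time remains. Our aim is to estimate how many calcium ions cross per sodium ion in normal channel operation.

Crossing ratios depend on the voltage used to collect them. In a simulated CaV1 pore, a calcium preference of tens to one near 100 mV can disappear by 200 mV. Extending the pilot runs could therefore underestimate selectivity more than tenfold.

1. Production runs will use an effective voltage of 100 mV. From V = fELz, with scaling factor f and box height Lz, the input field E will be 0.010 V/nm.

2. We will devote 40 µs to mixture replicates, expecting a few calcium crossings per microsecond and only a handful of sodium crossings overall. Low counts will be addressed with more simulation time.

3. The remaining time will test the calcium block by comparing sodium conductance and filter occupancy with and without calcium at each voltage.

4. We will report raw counts and exact 95% intervals, giving a lower bound if no sodium crosses.

5. Pilot ratios will be reported separately, and all comparisons between models will use matched effective voltages.

The threshold rests on limited evidence, and any pilot collapse will not be attributed to real channels.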